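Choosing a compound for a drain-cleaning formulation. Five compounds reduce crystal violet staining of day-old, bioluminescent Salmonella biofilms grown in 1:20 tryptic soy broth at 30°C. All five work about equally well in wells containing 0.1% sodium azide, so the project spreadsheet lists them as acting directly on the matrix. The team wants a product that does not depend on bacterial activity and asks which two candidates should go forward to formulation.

Find the azide dose that actually silences these biofilms before ranking anything. Established Salmonella biofilms can need about 6% (w/v) for 2 hours. At 0.1%, cells may still respond, so any of the five could be misclassified.

1. Prepare azide in the assay broth. For 6%, make 0.60 g up to 10 mL. This amount is potentially lethal, so weigh it in a fume hood and keep it away from acid.
2. Replace the medium on established biofilms with 0.5–10% azide, including azide-free wells. Read luminescence every 15 minutes, ideally overnight.
3. Select the lowest dose and shortest exposure that bring the signal to background and hold it there for the whole assay.
4. Pretreat, then give each compound and its vehicle both with and without azide. Inhibition is reversible, so the azide groups need the full dose throughout.
5. Incubate for 2 and 4 hours, checking on a parallel plate that the signal stays suppressed with compound present.
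6. Wash out the azide before any acidic step and stain with crystal violet. After subtracting blanks, calculate percent remaining as 100 × compound absorbance / matched vehicle absorbance.
7. Confirm that azide alone preserves biomass, as expected over 4–6 hours. Add viable counts and an equimolar salt control, which is 5.4% sodium chloride for 6% azide.

Advance the compounds that remove the most biomass despite confirmed suppression. Those that stop working in azide and resume after its removal probably need active cells. If a compound fails in both conditions, check viability and retest it on biofilms never exposed to azide.

The 6% figure has narrow support, so let your titration decide. Light is only a proxy for ATP, and chemical arrest may differ from natural dormancy in a drain.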